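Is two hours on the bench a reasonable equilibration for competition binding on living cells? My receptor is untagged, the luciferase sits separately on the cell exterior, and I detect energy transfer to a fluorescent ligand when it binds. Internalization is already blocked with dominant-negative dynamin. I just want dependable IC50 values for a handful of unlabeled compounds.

Bystander BRET depends on both occupancy and surface receptor density, and your dynamin mutant doesn't prevent new receptors from surfacing. That may explain why, at β2-adrenergic receptors, low doses of the inverse agonist ICI118,551 lift the signal during room-temperature incubation, undermining the fit. Spending those two hours on ice restores normal competition.

This is established only for that pair, and several other receptors behave well unchilled. Run your compounds at both temperatures and read promptly. If a rise above tracer alone vanishes on ice, use ice, checking that longer incubation leaves the IC50 unchanged.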